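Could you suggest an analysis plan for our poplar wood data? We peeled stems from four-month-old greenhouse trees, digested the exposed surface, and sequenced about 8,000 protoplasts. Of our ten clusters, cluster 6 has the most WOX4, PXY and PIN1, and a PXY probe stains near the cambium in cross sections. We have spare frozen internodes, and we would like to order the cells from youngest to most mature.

Poplar rays express all three genes, and peeling removes most cambial initials. Cluster 6 could therefore be ray parenchyma, an endpoint. Rays cross young xylem, so your staining fits either identity.

Laser-microdissect rays, vessels and fibers from those internodes and sequence them. Name clusters where whole-transcriptome correlation and shared upregulated genes agree. Only then trace backward to separate ray and fusiform origins. If cluster 6 matches rays, rooting there would reverse that lineage.

Results differ between labs, so check whether your probe follows rays in tangential sections.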